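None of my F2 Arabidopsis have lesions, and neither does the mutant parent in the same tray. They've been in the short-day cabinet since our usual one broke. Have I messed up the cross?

Your cross is probably fine. The mutant parent has lost its lesions too, which points to the growing conditions, so this tray can't yet tell you anything about the F2. The likely causes, in order, are:

1. The days are too short. Many lesion mutants need long days or a high daily light dose. Move the tray to 16 hours of light at your usual intensity, typically 100 to 150 µmol/m²/s, and look for lesions over one to two weeks.
2. The cabinet differs in another way. Warmth, high humidity and dim light can all suppress lesions. Measure these at tray height, aim for your old settings or about 20 to 22°C and 60% humidity, and remove any lids.
3. The plants are too young. Short days slow development, so compare leaf number with the stage when you normally see lesions, and give them longer if they're behind.

If you can't borrow cabinet space, a lit shelf on a timer will do. Keep the parent in the tray and score the F2 only once it shows clear lesions, expecting about a quarter for a single recessive mutation.

If the parent stays clean under the old conditions, genotype it and resow from a trusted seed batch. Only suspect the cross if the parent develops lesions and dozens of F2s don't.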